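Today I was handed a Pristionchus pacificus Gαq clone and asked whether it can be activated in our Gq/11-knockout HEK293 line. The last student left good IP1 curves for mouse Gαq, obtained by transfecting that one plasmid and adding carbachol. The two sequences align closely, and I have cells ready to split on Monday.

Copying the mouse recipe could give me nothing. A nematode Gαq can stay silent even with the chaperone RIC-8A or extra M3 receptor, yet respond with both, so sequential fixes could mislead me. I'll start each 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector. Labs report mixed results, so I'll check the requirement by omitting either addition and both, each with a Gαq-free control. I'll trust only a dose-dependent IP1 rise above that control across three transfections.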